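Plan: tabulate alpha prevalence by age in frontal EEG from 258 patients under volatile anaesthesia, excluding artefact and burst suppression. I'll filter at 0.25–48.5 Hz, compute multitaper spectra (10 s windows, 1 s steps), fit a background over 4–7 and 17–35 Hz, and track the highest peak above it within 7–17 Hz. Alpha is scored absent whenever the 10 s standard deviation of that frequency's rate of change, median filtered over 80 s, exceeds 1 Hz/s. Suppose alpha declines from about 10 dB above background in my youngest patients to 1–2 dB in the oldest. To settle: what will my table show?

The absence rule measures how steadily one frequency wins, and that depends on peak height relative to spectral noise. A perfectly stable oscillation can fail if random bumps elsewhere in 7–17 Hz keep overtaking it.

Assuming about five tapers, each spectral estimate scatters by roughly 2 dB. The search band holds some 15–20 independent frequency patches, so the tallest noise bump will typically stand around 3 dB above background. A 10 dB peak wins almost every time. A 1–2 dB peak will often lose.

Is that enough to cross the threshold? With 1 s steps, a single jump of a little over 3 Hz among ten otherwise steady values gives a standard deviation of about 1 Hz/s, as does an excursion of just over 2 Hz and back. Overlapping windows let a noise bump persist for several seconds, but the data are completely renewed every ten, so jumps should recur in many, often most, 10 s stretches. The 80 s median removes occasional episodes, but stays high once more than half the values are high. Excluding artefact and burst suppression does not help, because this scatter occurs in clean EEG.

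The table will therefore show alpha in nearly all young patients and a marked fall in prevalence among the oldest, even if every one of them retains a weak rhythm. The size of the fall depends on taper count and peak width, but much of it will be declining amplitude scored as absence.

Before tabulating, add simulated alpha of 1–10 dB to realistic background and run it through the pipeline to find the detection limit. For patients scored absent, average spectra over several stable minutes, which cuts the scatter to roughly 0.3–0.5 dB and should reveal most weak peaks. Report peak height against age as the main result, and label the original measure "trackable alpha".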